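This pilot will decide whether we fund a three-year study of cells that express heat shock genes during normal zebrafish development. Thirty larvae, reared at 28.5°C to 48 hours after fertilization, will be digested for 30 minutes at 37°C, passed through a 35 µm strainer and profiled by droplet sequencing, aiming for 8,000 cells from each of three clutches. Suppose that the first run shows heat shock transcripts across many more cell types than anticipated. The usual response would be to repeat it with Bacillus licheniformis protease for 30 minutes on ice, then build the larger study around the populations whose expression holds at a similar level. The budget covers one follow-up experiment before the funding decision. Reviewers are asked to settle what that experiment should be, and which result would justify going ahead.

We are moving larvae 8.5°C above their rearing temperature for half an hour, which is ample to induce heat shock transcription. Widespread expression could therefore be our own doing, and a cold digest looks like the natural control. But we have only one experiment, so let's ask what each outcome would tell us.

Suppose a population keeps its signal on ice. Cold greatly slows transcription, so that is encouraging. However, both samples have still been collected, digested, strained and loaded alive, and both can contain RNA released by broken cells. Agreement could reflect normal expression or a shared handling artifact. Now suppose the signal falls sharply. A population with real developmental expression could also respond strongly to 37°C, so demanding a similar level could discard exactly the cells we want. A different protease may also recover different cell types. Neither outcome cleanly settles the funding question.

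Could we add a transcription inhibitor or sequence nuclei from frozen larvae? Either would reduce induction, but ambient RNA would remain. Fixing intact larvae avoids both problems. We would lose transcriptome-wide discovery, but the pilot has already supplied candidate genes and cell markers. Sensitivity and access are manageable too, since amplified fluorescent in situ hybridization works well in whole zebrafish at this age.

So we should spend the follow-up on multiplexed in situ hybridization in 48-hour larvae from three clutches, fixed immediately from 28.5°C, pairing the leading heat shock transcripts with markers for the candidate populations. We should include deliberately heat-shocked siblings to show that the probes work, and negative control probes to define background.

We go ahead if unheated larvae show expression clearly above background in the same identifiable populations across all three clutches, and we build the study around those populations only, even if their signal is weaker than the pilot suggested. I am fairly confident this is the more decisive experiment, though we cannot yet say which populations will pass.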